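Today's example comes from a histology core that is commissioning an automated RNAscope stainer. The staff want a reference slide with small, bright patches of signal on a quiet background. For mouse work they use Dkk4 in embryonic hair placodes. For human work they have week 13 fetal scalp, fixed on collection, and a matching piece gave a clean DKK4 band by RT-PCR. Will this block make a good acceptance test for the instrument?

Consider how each signal is made. Endpoint PCR pools RNA from the whole piece and amplifies it exponentially, so a few transcripts can give a band. A bright patch on a slide requires many transcripts in neighbouring cells. Mouse placodes have them, but in uncultured human fetal skin DKK4 is essentially undetectable, although the placodes express other WNT targets. A perfectly good instrument would fail this test.

So give it a different target. Use EDAR, FGF20 or SHH, which will locate the placodes and show that their RNA has survived.

If the core also needs a DKK4 control, it should make one. Put fresh fetal skin on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Include a vehicle control, which should stain weakly because culture itself induces some DKK4. Clearly increased signal after stimulation validates the probe, whereas a blank calls for checking both probe and stimulation. The human evidence is limited, so run the original block alongside and see for yourselves.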